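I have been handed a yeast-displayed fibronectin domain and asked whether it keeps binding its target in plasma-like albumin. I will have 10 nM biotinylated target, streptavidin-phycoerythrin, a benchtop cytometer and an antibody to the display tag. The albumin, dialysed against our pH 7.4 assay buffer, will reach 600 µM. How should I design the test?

A pH shift from all that protein is the obvious concern, but dialysis against the assay buffer takes care of it. What remains is that I am flooding the sample with one substance, and faint influences add up when their source dwarfs the reactants. Even ordinary phosphate buffer shortens the working life of certain polysaccharide-cutting copper enzymes.

So albumin might change my readout without touching the binding site. I couldn't guess the direction, but limited evidence from staphylococci points upward: target binders can gain signal while non-binders gain none, for no established reason. If that carries over to yeast, I could mistake a rise for tighter binding, or a steady signal for freedom from competition.

I therefore need a control that actually captures target, because a negative cannot show this drift. I will display a binder of the same target from another scaffold, with no affinity for albumin, and check that the tag has none either. Candidate, reference, parental scaffold and an irrelevant binder will each get 0, 25, 100, 300 and 600 µM. After correcting for background and display, I will call the domain tolerant if it tracks the reference while the negatives stay level.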